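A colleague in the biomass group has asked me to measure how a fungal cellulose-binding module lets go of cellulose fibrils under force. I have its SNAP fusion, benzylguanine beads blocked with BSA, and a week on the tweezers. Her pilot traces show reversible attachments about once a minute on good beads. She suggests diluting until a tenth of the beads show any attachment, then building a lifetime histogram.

The words "any attachment" bother me. SNAP chemistry is covalent, but some fusion could simply cling to the BSA, grab cellulose once, and leave the bead when I pull. I would be overcounting active beads and possibly timing the anchor's failure. This concern rests on qualitative work with an actin-binding protein, so I should check it on our material.

My first job is a matched batch without benzylguanine, exposed to the whole fusion and blocked, washed and probed the same way. I'll run protein-free beads too, though they cannot answer this question.

To score as active, a bead must bear load on two separate occasions. Should the matched batch manage that, I'll wash harder or ask for more events. Beads with one event remain in the number tested, are reported apart, and contribute nothing to the histogram.

At one event per minute, six minutes of verified fibril contact misses exp(−6)(1 + 6) of real binders, under 2%. With that scoring in place, I can dilute to one active bead in ten, gather tens of events apiece, and use lifetimes from those that always release in a single step.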